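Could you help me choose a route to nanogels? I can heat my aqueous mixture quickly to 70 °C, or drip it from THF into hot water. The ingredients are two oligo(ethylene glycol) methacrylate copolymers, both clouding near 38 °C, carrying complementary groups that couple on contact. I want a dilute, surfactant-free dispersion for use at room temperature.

Heating makes particles appear before they are bonded, and wherever appearance runs ahead of completion, failures can pass as successes. With an acrylated polymer, a small dithiol and an amine, the water route can give convincing particles that fall apart on cooling. The small reagents are probably left outside, and that recipe calls for dripping everything together from THF.

Such a separation needs a reaction partner that stays in the water as the chains collapse. Both of yours are attached to chains that collapse together, so aggregation concentrates them side by side. This is a chemistry for which aqueous heating works.

Take the water route. Dissolve both polymers cold, mix, and heat promptly with stirring. You have no need for THF.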